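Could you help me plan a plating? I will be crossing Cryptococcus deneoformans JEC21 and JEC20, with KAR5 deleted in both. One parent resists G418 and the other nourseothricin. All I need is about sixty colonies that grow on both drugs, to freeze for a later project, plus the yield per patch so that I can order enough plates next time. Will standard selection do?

Yes, it will. Counts from this cross mislead when someone reads them as a measure of cell fusion, since joined mutant cells fuse about normally despite giving fewer colonies. That claim would need fluorescence scoring. You want colonies that grow on two drugs, and selection measures precisely that, whatever causes the lower yield.

Budget for roughly a third of the wild-type return, which means preparing about three times your usual number of patches and plates.

Mix equal numbers of the parents, spot them on V8 and incubate for your normal mating period. Resuspend each patch in a known volume and spread a few dilutions on medium containing G418 and nourseothricin. Plate each parent separately too, to confirm that neither grows alone.

Calculate yield per patch as colonies counted × dilution factor × suspension volume ÷ volume plated. Pick a few more than sixty, and restreak them on both drugs before freezing.

Record the result as double-resistant colonies per patch, and base your next order on that number.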